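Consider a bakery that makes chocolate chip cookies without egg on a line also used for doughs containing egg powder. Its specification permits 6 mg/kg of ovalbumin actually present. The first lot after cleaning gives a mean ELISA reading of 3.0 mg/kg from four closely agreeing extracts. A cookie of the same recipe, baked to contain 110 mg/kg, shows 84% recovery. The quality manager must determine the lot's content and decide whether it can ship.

Begin by baking references that bracket the specification. Blend diluted egg premix into the dough to obtain approximately 3, 6, 12 and 30 mg/kg, and include a blank. The true concentration is the ovalbumin added divided by the mass after baking.

The existing control cannot replace these, because recovery may fall by about half between its level and a few mg/kg without any loss of precision. Its factor gives an apparently acceptable 3.6 mg/kg, whereas a plausible trace recovery of 40% gives 7.5. The size of this decline is poorly documented across kits and recipes, so the lot remains on hold until the bakery has measured it.

Assay several extracts of each reference alongside the lot. Unless recovery is demonstrably constant, interpolate without going below the lowest reference. For illustration, if the 6 and 12 mg/kg references read 2.4 and 6.0, the content would be 6 + (3.0 − 2.4)(12 − 6)/(6.0 − 2.4), or 7.0 mg/kg.

Shipment requires a reading below that of an independently prepared 6 mg/kg reference by more than the measurement uncertainty. Specifications written as uncorrected kit readings need no such conversion.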